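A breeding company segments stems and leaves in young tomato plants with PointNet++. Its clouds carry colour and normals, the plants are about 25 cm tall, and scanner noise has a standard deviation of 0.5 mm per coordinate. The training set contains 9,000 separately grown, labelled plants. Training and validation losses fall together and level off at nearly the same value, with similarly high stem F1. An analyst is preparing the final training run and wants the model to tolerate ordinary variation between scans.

Question 1. The analyst proposes jittering coordinates by the scanner's noise. When would that be much too weak?

It can be too weak when a network has only a few dozen labelled plants and overfits them. Training loss then falls while held-out loss climbs, and stems are poorly labelled on new plants. If the clouds carry colour and normals computed beforehand, jitter of roughly 4-11% of plant height can help considerably, even though it destroys visible organ shapes. It probably works by stopping the network from memorising positions, although that explanation is not established.

Question 2. Does that concern apply here?

It does not. The company trains on 9,000 different plants, and the network does about as well on validation plants as on training plants. There is no gap for heavy jitter to close. Having colour and normals is not in itself a reason to blur geometry that the network is using successfully. The aim is tolerance of ordinary measurement error, so noise of that size is the sensible choice.

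Question 3. How should the analyst carry out the run?

The analyst should go ahead as proposed, keeping all scans of any one plant in the same split. Each cloud is scaled to unit height and its normals are computed. The scanner noise is converted to the same units, giving σ = 0.5/250 = 0.002 for a 25 cm plant. Whenever a training cloud is loaded, every coordinate receives independent Gaussian noise with that standard deviation. Colours, normals, labels and evaluation clouds stay as they are.

During training, the analyst checks that the two losses still track each other and that validation stem F1 holds up. The finished model is then scored on untouched plants, with stem F1 reported beside the class average. Repeat scans of a few plants provide a direct check that its labels are stable.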